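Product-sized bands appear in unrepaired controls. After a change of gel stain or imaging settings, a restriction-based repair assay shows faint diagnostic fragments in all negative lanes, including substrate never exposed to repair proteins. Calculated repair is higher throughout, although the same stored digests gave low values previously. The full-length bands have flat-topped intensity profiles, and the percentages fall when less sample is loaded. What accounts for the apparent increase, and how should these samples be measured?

The full-length bands are almost certainly saturating the detector, as their flat tops indicate. Their signal is clipped while the faint fragments are still counted fully, so calculated repair rises, and falls again when you load less. The brighter imaging also reveals a trace of cutting that was probably always there, usually from homoduplex in the substrate or slight cleavage of the mismatched site.

Measure the stored digests again as follows:

1. Shorten the exposure or lower the gain until the raw image has no saturated pixels, with the brightest band at about 70–80% of maximum. Adjusting contrast afterwards cannot recover clipped signal.
2. Run a twofold dilution series, from about 200 ng to 12 ng, and choose a load where signal is proportional to DNA and the percentage stays constant.
3. Subtract local background, then divide the summed product signal by the product plus full-length signal.
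4. Include untreated substrate on each gel and report repair above that baseline.

If peaks stay flat at short exposures, the gel is overloaded or the stain is limiting, so load less and stain after the run, or return to the previous stain. Mixtures containing 0, 5, 10 and 25% fully cut DNA will confirm that the readout is accurate. Replace any values taken from saturated images, since no single correction factor will rescue them.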